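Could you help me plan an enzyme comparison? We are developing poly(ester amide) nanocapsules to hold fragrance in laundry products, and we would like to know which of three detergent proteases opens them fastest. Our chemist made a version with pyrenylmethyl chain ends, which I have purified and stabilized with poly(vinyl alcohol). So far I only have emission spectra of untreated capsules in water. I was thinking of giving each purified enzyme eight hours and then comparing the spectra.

Replace the eight-hour reading with a full time course. In related end-labelled particles, the pyrene ratio begins near the water value, about 0.61, and degradation raises it roughly 10%. It can then retreat partway, so your best enzyme might look mediocre at eight hours. Holding an oily fragrance does not prove that the label sits in oil.

Your capsules and enzymes are untested, so establish the direction first. Exciting at 339 nm, measure R = I(387 nm)/I(376 nm) before and after 24 hours in 2 mM NaOH at 37 °C. Make sure neither base nor enzyme shifts R on contact.

If hydrolysis raises R, run each protease at matched concentration in detergent-free solution, since surfactant micelles can themselves alter pyrene's spectrum. Include a protease-free sample and keep the reading temperature constant. Measure frequently from the outset until the traces flatten, subtracting the starting R. The earliest peak identifies the fastest attack.

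Capsules may survive well beyond that moment, so follow light scattering too, verify chain cutting by mass spectrometry, and measure fragrance release separately.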